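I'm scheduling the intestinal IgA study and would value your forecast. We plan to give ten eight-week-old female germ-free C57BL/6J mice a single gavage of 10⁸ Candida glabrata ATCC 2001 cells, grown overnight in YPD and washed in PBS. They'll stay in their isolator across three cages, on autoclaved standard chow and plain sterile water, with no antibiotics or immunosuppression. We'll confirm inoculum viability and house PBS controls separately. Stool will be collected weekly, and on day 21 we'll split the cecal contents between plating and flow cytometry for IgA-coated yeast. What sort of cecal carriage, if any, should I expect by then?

The first question is whether the yeast can persist without antibiotics. Conventional mice usually clear Candida or carry little of it, but that resistance comes largely from their gut bacteria and the host defenses those bacteria stimulate. Your mice have no such competitors, so 10⁸ viable cells should be ample, even after losses in the stomach.

Nutrition deserves a closer look, because C. glabrata uses a narrow range of sugars and needs external niacin, thiamine and pyridoxine. Autoclaving destroys some vitamins, particularly thiamine, and there are no bacteria to replace them. However, chow that sustains a germ-free colony is normally fortified to allow for those losses. Residual glucose, amino acids and other small nutrients should support a yeast that has the lumen to itself. Its ability to ferment, along with the greater oxygen availability of a germ-free gut, also favors growth fast enough to offset washout, especially in that enlarged, slowly emptying cecum.

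The strain could matter if persistence required invasion or tight attachment, since ATCC 2001 makes no true hyphae and has a long laboratory history. But it grows well at 37°C, tolerates acid and bile, and only needs to multiply in the contents. Coprophagy will also keep reseeding each mouse. As for immunity, three weeks is long enough for IgA to develop, but antibody coating is much more likely to alter the yeast's surface and contact with the epithelium than to eliminate a large luminal population.

I would therefore expect heavy, stable carriage in all ten mice on day 21, around 10⁷ to 10⁸ CFU per gram of cecal contents, with stool counts near their plateau by the first weekly sample and the PBS controls remaining negative. I am very confident about persistence and less so about the exact density, which could fall tenfold outside that range. Even then you would have plenty of yeast for both plating and flow cytometry, so schedule the study as written.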